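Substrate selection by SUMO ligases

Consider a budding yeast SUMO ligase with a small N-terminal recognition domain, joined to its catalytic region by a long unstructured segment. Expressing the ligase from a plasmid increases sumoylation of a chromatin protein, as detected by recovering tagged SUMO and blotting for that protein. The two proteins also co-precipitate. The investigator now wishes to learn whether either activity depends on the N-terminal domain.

Begin by removing the domain at the edge of its fold, leaving the unstructured segment intact. Mutating conserved residues can leave a damaged domain that hinders an otherwise competent enzyme, while cutting back to the catalytic region may discard substrate contacts. Either can create a false requirement, although how often is unknown. Compare binding and sumoylation with wild-type, inactive-ligase and empty-vector controls. Activity retained at matched expression shows that the domain is dispensable under those conditions, even if a point mutant fails. Lost activity calls for other boundaries and folding checks.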